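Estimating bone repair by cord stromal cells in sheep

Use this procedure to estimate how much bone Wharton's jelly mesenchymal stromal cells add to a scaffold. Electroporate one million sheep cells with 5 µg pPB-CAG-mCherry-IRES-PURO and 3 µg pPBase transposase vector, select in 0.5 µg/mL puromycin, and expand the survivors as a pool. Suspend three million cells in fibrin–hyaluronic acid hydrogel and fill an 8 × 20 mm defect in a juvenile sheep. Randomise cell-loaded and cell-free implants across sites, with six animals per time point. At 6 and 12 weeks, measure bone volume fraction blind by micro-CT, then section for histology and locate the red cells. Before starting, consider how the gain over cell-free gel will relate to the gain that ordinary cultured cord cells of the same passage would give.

The gain should approximate what ordinary cord cells of the same passage would give. The labelled cells could be unrepresentative if the transposon disrupted a gene governing growth or bone formation and the affected cells came to dominate the implant. That is a real risk with a single clone, but this pool contains many independent founders with different insertion sites. Any harmful insertion affects a small fraction, and one that speeds growth is unlikely to take over during a short expansion. Neither mCherry nor puromycin resistance is expected to redirect differentiation. Take the difference in bone volume fraction from cell-free gel at 6 and 12 weeks as a reasonable estimate for unmodified cells too.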